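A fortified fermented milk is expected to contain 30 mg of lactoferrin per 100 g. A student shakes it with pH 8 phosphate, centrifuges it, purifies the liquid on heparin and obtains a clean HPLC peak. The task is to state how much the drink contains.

Food components can retain lactoferrin, and calcium impedes heparin binding, so even clean peaks may understate content. Spike every product and measure the fraction returned. Ordinary phosphate is often adequate, although experience with partially hydrolysed formula is mixed for unknown reasons.

When recovery is below about 90%, combine 2 M urea, 80 mM NaCl, 4 mM EDTA and 0.16% Tween 20 in phosphate at pH 6.0. Capture tolerates the urea, but raising the pH lowers recovery. Under 100 mg/100 g, consider extracting two or three times. Evidence for this remedy is limited, so spike again.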